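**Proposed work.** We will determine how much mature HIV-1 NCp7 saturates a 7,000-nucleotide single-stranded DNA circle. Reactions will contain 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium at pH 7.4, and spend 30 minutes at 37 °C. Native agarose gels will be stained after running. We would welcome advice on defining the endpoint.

**Colleague's comments.** Dye competing with protein is no concern, because staining follows separation. The endpoint is harder, because the substrate can change shape as it fills. Gels sieve by dimensions, and an open polymer cinched by its ligand may gain mobility even while gaining mass.

Your circle is open to just this cinching by NCp7. Waiting for it to move up the lane would carry you past saturation and overstate the protein required.

In your mixture, expect the band to move progressively ahead of free DNA as single circles compact, peaking near one protein per 8–10 nucleotides. With about 3 µM nucleotides, that means 0.3–0.4 µM NCp7. Sample closely there, with points on either side, and take greatest mobility as the working endpoint on a 25 cm, 1% gel run overnight at 3 V/cm.

Smearing beyond it marks a distinct step in which particles aggregate. Verify this by diluting both partners together at a ratio that just smears, which should favour the fast band.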